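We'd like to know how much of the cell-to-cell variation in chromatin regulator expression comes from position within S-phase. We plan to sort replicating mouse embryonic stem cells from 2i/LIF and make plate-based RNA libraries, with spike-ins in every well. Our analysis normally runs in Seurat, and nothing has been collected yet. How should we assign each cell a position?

Technical noise is the usual worry in a study of variability, but your spike-ins let you estimate it.

The harder part is that you want to explain variation with a quantity that must itself be estimated. If the estimate relies on indicators selected in some other system, it may lump unlike cells together, and the differences between them will then appear unexplained.

Seurat's defaults would do that to you. They use human tumor genes and assign G1 to anything scoring below zero for both S and G2/M. Expect that label on over half of your replicating cells, although zero-centered scores would suggest a quarter. The cause is probably the change of species or cell type. Only a few early cells get called S, and a few late ones G2/M. You could easily underestimate the contribution of S-phase progression and call the remainder intrinsic variation.

Progression markers transfer poorly between systems, so measure position directly. Lyse each cell with carboxylic acid magnetic beads and take the supernatant for RNA-seq. Amplify the bead-bound DNA and sequence about four million reads, including some G1 cells as controls. Call replication in 40–80 kb bins, leaving out X, abnormal chromosomes and blacklisted regions. Position is 100 × replicated bins / analyzed bins. Keep cells scoring 10–90% and fit log expression against position with a generalized additive model, which gives you both the variation explained and markers for your own line.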